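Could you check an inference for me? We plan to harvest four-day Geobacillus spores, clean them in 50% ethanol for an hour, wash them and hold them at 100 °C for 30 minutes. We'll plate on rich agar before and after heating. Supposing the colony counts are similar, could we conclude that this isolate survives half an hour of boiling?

Your sequence gave me pause, because heating can disable one delicate function in an otherwise sound organism. An assay that relies on that function then makes the whole organism seem inert. In Geobacillus, ethanol followed by boiling cuts four-hour germination in buffered sugar to 5% or less, though either treatment alone activates the spores.

For that to mislead you, however, your conclusion would have to rest on the sugar response. It rests on colonies, and each colony must come from something that survived. Ethanol-cleaned and water-washed spores also show similar heat resistance by plate count. Yours may well lose their response to sugar without changing your answer.

So yes, you could draw that conclusion. Keep the cleanup, heating and plating as planned, and report survival at 100 °C for 30 minutes, measured on rich agar. Choosing between ethanol and heat is necessary when you measure sugar-triggered germination.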